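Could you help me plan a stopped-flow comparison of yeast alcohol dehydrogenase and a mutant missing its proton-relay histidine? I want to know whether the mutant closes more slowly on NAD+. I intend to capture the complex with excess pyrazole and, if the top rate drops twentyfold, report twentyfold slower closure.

You are pairing a damaged relay with pyrazole as your only trap. In horse liver H51Q, a slow pyrazole-specific step mimics a large closure defect, even at saturation. The yeast case is unsettled, so treat such a drop as unassigned.

Run both proteins through pyrazole and trifluoroethanol series, varying NAD+ too. Start with 4–30 mM trifluoroethanol, followed by protein fluorescence. Closure before binding cannot depend on the trap, whereas a pyrazole-specific defect should largely vanish with a different, fast one. If yours does, drop the claim of twentyfold slower closure.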